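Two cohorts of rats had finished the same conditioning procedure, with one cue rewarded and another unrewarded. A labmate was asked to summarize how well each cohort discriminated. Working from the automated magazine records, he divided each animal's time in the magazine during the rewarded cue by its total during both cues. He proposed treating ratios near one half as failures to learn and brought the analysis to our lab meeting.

Our review found that the ratio inherits the blind spot of magazine time. An animal can spend equally long there during both cues while approaching the rewarded one faster or more frequently. These styles differ under the same procedure, between cohorts and over training, so his apparent failures could include good learners.

We recommended reporting entry counts, percentage time and cue duration minus first-entry latency, then adding an individually weighted summary. He should score all three trial by trial, assigning zero for no activity and using a fixed latency rule for occupancy at onset. Each animal's measures are then z-scored over its pooled cues and sessions. Most importantly, every animal gets its own principal component analysis, blind to cue. Its first component, pointed toward greater approach, is averaged by cue and session. A mixed ANOVA then tests cohort × cue and cohort × cue × session.

He can expect this component to hold roughly half to two-thirds of the variance, but should examine loadings and plots in case it reflects session drift. It may leave some cohort differences in place. A verdict of no learning requires agreement from every measure.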